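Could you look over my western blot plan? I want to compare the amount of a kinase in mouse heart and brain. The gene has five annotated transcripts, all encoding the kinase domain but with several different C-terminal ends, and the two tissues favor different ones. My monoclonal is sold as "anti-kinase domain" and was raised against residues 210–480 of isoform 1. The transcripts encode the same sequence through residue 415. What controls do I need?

Your main control is to establish which isoforms the antibody sees. Its immunogen runs 65 residues past the shared sequence, so it could bind an alternative tail and miss a protein with a complete kinase domain. This happens with a monoclonal against fly Mmp1. For yours it is a risk, and it could make a splicing difference look like a difference in amount.

First translate the five transcripts and group identical proteins, whatever their names. Align each with all of residues 210–480. Expect recognition wherever the whole stretch is present, even outside isoform 1. Any partial match is uncertain, however extensive.

Because your tissues favor different transcripts, test those partial matches. Express each separately with a FLAG tag, including isoform 1 as a positive control. Probe one blot with your monoclonal and anti-FLAG from another species in separate fluorescence channels, and confirm expression with a common-domain antibody. A tag band without a monoclonal band marks a missed isoform.

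If all are recognized, go ahead. Otherwise, compare the tissues with an antibody raised entirely within residues 1–415.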